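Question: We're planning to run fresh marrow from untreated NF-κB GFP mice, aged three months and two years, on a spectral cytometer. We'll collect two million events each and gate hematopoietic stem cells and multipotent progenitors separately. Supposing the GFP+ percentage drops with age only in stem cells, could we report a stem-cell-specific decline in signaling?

Best answer: You're estimating an ongoing process from what stays in one compartment, and rapid loss can conceal plenty of input. Growing yeast can look negative in a self-digestion assay, probably because division dilutes the indicator enzyme.

Here, activated old stem cells might differentiate out of your gate, and weak chronic activity might never turn cells green. Both explanations are unproven, but your exact pattern can occur while basal signaling increases.

So measure phospho-p65 in fresh pooled stem and progenitor cells, plus Il6 mRNA, IL-6R and TLR4 in stem cells. Check that eight hours of LPS plus Pam3CSK4 still induces the old reporter, and whether GFP+ stem cells replate disproportionately poorly with age. Report a decline only if the endogenous measurements go down as well.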